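Neuroscientists tend to assume that a few minutes of labelling is too short for newly made protein to get from a cell body to a distant axon. Yet tagging cell bodies alone can give axonal signal, perhaps by fast transport. Users of any of our instruments should remember that where two compartments have been connected, one can get credit for the other's output.

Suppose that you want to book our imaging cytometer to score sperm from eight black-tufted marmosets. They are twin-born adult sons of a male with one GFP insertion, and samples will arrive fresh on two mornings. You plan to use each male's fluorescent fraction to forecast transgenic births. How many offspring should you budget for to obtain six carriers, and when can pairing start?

Here the connected compartments are the twins, who exchange blood stem cells as fetuses. Like the axon, a non-carrier may display signal produced by another party, and your forecast would promise carriers that never arrive.

In common marmosets, conventional cytometry can score about a third of a non-carrier's sperm as positive although sperm PCR finds no transgene. Evidence is scant and the mechanism unsettled, so for your species and instrument this is a suspicion to test. Before pairing, schedule time to grow skin fibroblasts, freeze and thaw them, and reculture for at least five days to deplete blood cells. Run PCR on those cultures and on sperm. Pair males positive in both, and budget on 50% transmission, or twelve offspring for six carriers on average.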